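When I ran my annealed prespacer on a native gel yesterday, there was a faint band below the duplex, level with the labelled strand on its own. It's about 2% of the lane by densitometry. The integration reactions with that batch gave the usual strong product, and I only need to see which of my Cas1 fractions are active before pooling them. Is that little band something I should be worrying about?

No, that's fine. The band is almost certainly a little unannealed labelled strand, which is common when the two oligos aren't exactly equimolar. With about 98% in the duplex and your usual strong product, it won't affect which fractions look active.

Go ahead with this batch, testing equal volumes of each fraction alongside a no-Cas1 lane, and pool the active ones that look clean by SDS-PAGE. If you'd like the band gone next time you anneal, use a 10 to 20% excess of the unlabelled strand.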